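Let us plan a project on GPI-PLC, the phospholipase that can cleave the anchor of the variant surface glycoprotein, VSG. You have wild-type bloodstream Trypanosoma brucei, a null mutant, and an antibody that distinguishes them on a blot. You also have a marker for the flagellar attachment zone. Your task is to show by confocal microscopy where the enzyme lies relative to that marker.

Most of you would fix at 37°C so that nothing has time to move. Do that, and your wild type may look just like your null. We think warm VSG moves enough to become cross-linked over its shorter neighbours. Adding Triton will not help, because that protein mesh remains when the lipids go.

What decides this experiment is how cold the cells are when formaldehyde arrives. Flood them with five volumes of ice-cold PBS, pH 7.5, supplemented with 10 mM glucose and 40 mM sucrose. Collect them at 4°C, wash, and resuspend cold. Only now do you double the volume with ice-cold 6% paraformaldehyde. After ten minutes at 0°C, wash, block and stain.

Look for a patchy line following the flagellum, next to your marker and missing from the mutant. Might chilling have put it there? Check with a fluorescent fusion, which requires no antibody access. And bear in mind that the mesh is an inference from qualitative images, so try both temperatures whenever you change target or antibody.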